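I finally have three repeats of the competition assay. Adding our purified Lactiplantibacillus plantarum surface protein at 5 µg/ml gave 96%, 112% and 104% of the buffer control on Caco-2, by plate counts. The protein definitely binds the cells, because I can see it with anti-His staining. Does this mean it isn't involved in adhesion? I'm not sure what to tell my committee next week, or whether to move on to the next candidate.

No, it could still be involved. Your repeats average 104%, so tell your committee that the protein binds Caco-2 but did not inhibit adhesion at the one concentration tested.

Most likely the dose was too low, since 5 µg/ml is only 100 nM for a 50 kDa protein. Other adhesins may also compensate, or the staining may reflect nonspecific sticking. Full-length protein can also reattach to bacteria and bridge them to cells, possibly masking inhibition.

Before moving on, incubate bacteria with and without protein, wash and stain with anti-His. If it binds them, higher doses could raise adhesion, so test a truncated version alongside, verified to bind Caco-2 but not bacteria.

Then preincubate cells for an hour with 5, 25 and 100 µg/ml, and leave the protein in when adding about ten bacteria per cell. Include matched buffer and an unrelated His-tagged protein, and stain parallel wells to check specificity and monolayer health.

If that is flat with a competitor that binds only Caco-2, start the next candidate, keeping protein-coated beads versus BSA beads as your fallback, because other adhesins cannot mask that test.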